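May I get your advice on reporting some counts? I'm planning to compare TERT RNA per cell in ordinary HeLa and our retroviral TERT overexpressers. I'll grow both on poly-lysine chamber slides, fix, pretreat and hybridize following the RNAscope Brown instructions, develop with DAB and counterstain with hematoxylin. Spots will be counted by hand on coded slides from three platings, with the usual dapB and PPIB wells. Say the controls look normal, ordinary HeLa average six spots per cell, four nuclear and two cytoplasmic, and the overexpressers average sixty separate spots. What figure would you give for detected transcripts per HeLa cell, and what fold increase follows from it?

Four nuclear spots out of six makes me pause, because HeLa is aneuploid and could carry about that many copies of the TERT locus. If those spots were genomic DNA, the baseline would be two transcripts and the increase nearer thirtyfold, so the distinction matters.

What does RNAscope rely on to tell RNA from DNA? It was developed for formalin-fixed cells and tissues, where RNA is accessible while chromosomal DNA remains double-stranded. A spot requires several adjacent probe pairs to bind at about 40°C. Single-stranded viral DNA or a deliberately denatured specimen could break that assumption, but your cells have ordinary duplex chromosomes, including the integrated retroviral construct, and the standard cultured-cell pretreatment has no DNA denaturation step. To supply four spots, nearly every TERT locus would have to be open to the probes in nearly every cell, which is implausible here. The dapB and PPIB wells don't test this directly, and an RNase-treated well would, but the chemistry gives me little reason for doubt. Nascent and incompletely spliced TERT RNA readily explains a substantial nuclear share, so I wouldn't subtract it.

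Counting also relies on transcripts being sparse enough to give individual DAB deposits. Merging would make the overexpressers read low, but sixty spots roughly a micrometre across occupy only a small part of a spread cell covering several hundred square micrometres, and you describe them as separate. An active transcription site may hold several RNAs in one spot, but that is a modest limitation covered by calling them detected transcripts.

I would report about six detected TERT transcripts per ordinary HeLa cell, four nuclear and two cytoplasmic, against sixty in the overexpressers, giving a tenfold increase in detected TERT RNA.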